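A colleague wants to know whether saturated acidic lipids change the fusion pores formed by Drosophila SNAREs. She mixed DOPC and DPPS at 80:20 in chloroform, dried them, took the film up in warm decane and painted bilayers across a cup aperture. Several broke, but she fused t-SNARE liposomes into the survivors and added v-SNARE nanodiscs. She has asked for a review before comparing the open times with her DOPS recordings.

The DPPS had to reach the aperture through decane, in which it barely dissolves. Neither chloroform premixing nor warming can be trusted to keep it in solution, so her surviving membranes may be short of DPPS by an unknown amount. Using DOPS throughout would remove the chain packing she is studying.

She should remake both sets from water:

1. Suspend the lipids in pure water at 30 mM total, and mix 5 µL with 1 µL of t-SNARE liposomes.
2. Dry this over the aperture under vacuum for 60 minutes, with the cup horizontal.
3. Mount it promptly, fill it with 25 mM HEPES, 10 mM KCl, pH 7.4, and press its top until buffer clears the plug.
4. Fill the cis chamber with 25 mM HEPES, 100 mM KCl, and reseal with a brush dipped in plain decane.
5. Exchange the cis buffer, then check capacitance and baseline before adding nanodiscs.

Fly SNAREs may not tolerate drying, so she should first confirm that they still form pores in DOPS controls made this way.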